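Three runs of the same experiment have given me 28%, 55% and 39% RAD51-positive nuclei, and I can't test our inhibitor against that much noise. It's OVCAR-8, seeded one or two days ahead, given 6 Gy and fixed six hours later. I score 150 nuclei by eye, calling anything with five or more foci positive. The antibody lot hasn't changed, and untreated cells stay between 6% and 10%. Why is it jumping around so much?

My best bet is the seeding. RAD51 foci form in S and G2, so your percentage largely reflects how many cells are cycling, and that shifts with density and time since plating. Seed the same number exactly 48 hours ahead from a subconfluent flask, aiming for 50 to 60% confluence at irradiation. Then co-stain for geminin and score about 200 geminin-positive nuclei. This also helps stop an inhibitor that merely arrests cells in G1 from looking like a repair inhibitor.

Scoring is the next suspect. Sampling 150 nuclei gives about eight points of uncertainty either way, too little to explain your spread, but small changes in staining or judgement push many cells across a five-focus cutoff. Steady untreated values don't exclude this, because most of those cells are nowhere near it.

To tell these apart, rescore all three runs blind in one sitting. If they converge, switch to automated counts on z-stacks. If the low run is dimmer, standardise fixation and permeabilisation. If they look equally good and still differ, go with seeding, and check that the irradiator shelf position was the same.

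Some variation between days will remain, so put vehicle and inhibitor side by side in every run and analyse three or four runs as pairs.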